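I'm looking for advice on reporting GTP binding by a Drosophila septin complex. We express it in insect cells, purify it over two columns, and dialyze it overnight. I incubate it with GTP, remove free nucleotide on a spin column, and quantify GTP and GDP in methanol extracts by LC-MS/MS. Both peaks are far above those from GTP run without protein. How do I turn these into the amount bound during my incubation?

First find out what the complex contained before you added anything. Septins commonly purify with cellular guanine nucleotide. Dialysis is no guarantee of removal, and even urea-purified protein can retain some nucleotide. Your present blank misses this contribution, so the GDP need not have formed in your assay.

Split one preparation, giving half GTP and half only buffer. Carry both through incubation and desalting in replicate, each beside its matching protein-free tube. Determine protein recovery, then extract in 80% methanol with labeled standards. Keep septin extract out of your calibrators, because its nucleotide would shift the intercept.

For GTP and GDP separately, subtract the matching blank from each half and divide by that half's moles of recovered subunit. The treated half gives total occupancy, the untreated half gives the starting load, and their difference is the net gain. Report all three with uncertainties.

If the starting load is high, a gain near zero could conceal extensive exchange. In that case, supply isotopic GTP distinguishable from your internal standards and count the labeled GTP and GDP retained per subunit.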